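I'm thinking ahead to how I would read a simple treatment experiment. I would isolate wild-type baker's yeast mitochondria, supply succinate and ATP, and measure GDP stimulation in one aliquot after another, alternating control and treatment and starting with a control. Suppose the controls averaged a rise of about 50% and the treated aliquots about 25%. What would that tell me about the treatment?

Calling that a halving of the response could credit the treatment with something the preparation does anyway. In these mitochondria, 1 mM GDP roughly doubles respiration on the first trace and adds only about a quarter from the second onward. One doubling averaged with two later controls gives about 50%, so my supposed result is just what an inert treatment could produce. Alternating doesn't protect me, since the control still owns the only first trace.

I would plot the individual responses against time since isolation and pull the first one out. If the remaining controls were steady and matched the treated runs, I would have no evidence of inhibition. Treated responses consistently below steady neighboring controls would support a real effect.

To make that reading possible, I'll open with an untreated trace in a clean, inhibitor-free chamber and list it separately. I'll run vehicle roughly every 20 minutes until two consecutive responses agree, then interleave the treatment and close with vehicle. I'll draw my conclusion from that confirmed plateau.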